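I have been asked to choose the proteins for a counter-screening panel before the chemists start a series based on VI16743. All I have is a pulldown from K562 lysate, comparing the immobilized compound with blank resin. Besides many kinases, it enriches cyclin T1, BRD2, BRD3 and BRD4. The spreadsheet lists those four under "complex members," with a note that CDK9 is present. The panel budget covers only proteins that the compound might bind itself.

If I accept that column, I may leave a whole family of off-targets out of the panel. Kinase inhibitors can occupy bromodomain acetyl-lysine pockets, even without a recognizable acetyl-lysine mimic. CDK9 settles little, since broad-spectrum beads catch it anyway.

BRD2 and BRD3 are what persuade me. They lack the C-terminal motif that BRD4 uses to recruit CDK9-cyclin T, yet they came down too. Chemically diverse inhibitor beads enrich this same trio. I will relabel all three as putative direct binders, probably through their bromodomains, with indirect capture not excluded, and reserve panel slots for them.

For VI16743 the evidence is only enrichment, so I need three separate dose series: free compound, a BET bromodomain inhibitor and a selective CDK9 inhibitor. Free compound shows only specificity, because partners leave with their targets. If the BET inhibitor removes the trio, and they stay when CDK9 is displaced, they keep their slots. Any that tracks CDK9 under the CDK9 inhibitor is probably a passenger. Cyclin T1 can stay where it is.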